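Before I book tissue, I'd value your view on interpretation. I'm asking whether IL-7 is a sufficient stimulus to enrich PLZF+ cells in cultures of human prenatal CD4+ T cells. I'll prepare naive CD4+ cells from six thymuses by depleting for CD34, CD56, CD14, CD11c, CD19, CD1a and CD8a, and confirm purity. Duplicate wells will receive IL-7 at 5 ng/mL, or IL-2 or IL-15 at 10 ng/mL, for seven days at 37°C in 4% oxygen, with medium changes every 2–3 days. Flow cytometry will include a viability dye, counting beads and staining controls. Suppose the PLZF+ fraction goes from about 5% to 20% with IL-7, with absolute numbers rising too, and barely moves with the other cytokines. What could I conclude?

A fraction can rise because the cells of interest increase or because everything else dies, so my first thought is whether this could just be differential loss over seven days. For that to explain it, PLZF+ numbers would have to stay flat or fall. Your bead counts of viable cells would show them rising, so there is a real gain.

Could the culture conditions alone, including the low oxygen, do it? The IL-2 and IL-15 wells share the donors, medium, oxygen and handling, and they barely move, which ties the change to IL-7. The depletion and purity check also make it unlikely that another cell population is supplying an essential stimulus.

The gain could come from preferential proliferation of existing PLZF+ cells, helped by better survival, or from PLZF switching on in previously negative cells. Those would need separating if you wanted to claim induction, but either route counts as enrichment, which is what you're asking about. I'd average the duplicates and compare conditions within each thymus, giving six biological replicates.

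Provided the pattern is consistent across donors, you could conclude that IL-7 at 5 ng/mL, as the only added stimulus, is sufficient to enrich PLZF+ cells about fourfold and increase their number in these prenatal naive CD4+ cultures, whereas IL-2 and IL-15 at the doses tested are not.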